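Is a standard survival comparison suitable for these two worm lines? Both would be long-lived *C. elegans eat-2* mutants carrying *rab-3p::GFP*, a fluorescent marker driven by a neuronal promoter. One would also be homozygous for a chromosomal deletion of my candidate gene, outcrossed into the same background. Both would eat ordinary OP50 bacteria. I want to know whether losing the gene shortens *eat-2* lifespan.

Yes, the standard comparison suits this question. The *rab-3* promoter causes trouble when it is trusted to confine a knockdown to neurons. In *eat-2; sid-1* worms, using it to restore the RNA channel SID-1 makes the intestine respond to RNA interference as well, so a lifespan change cannot be assigned to neurons alone.

Your gene is removed by a chromosomal deletion, which is present in every cell. The promoter only drives a marker that both lines share. Wherever that marker glows, it has no bearing on which cells lack the gene, and your question names no tissue.

Synchronize the two lines and keep them at the same temperature on the same batch of food. Move the adults away from their progeny, score deaths every day or two with the genotypes concealed, and censor animals that are lost. Plot Kaplan–Meier curves, compare them with a log-rank test, and repeat with independent populations as usual. If the deletion line dies earlier, report that loss of the gene shortens *eat-2* lifespan.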